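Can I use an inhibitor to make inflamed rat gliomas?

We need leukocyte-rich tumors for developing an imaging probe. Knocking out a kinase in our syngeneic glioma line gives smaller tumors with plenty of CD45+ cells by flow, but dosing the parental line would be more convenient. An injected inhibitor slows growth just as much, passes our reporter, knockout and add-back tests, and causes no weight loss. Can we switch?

Matching growth curves can arise by separate routes. Editing the tumor may attract an immune attack, while a circulating compound may restrain growth directly and also deplete the attackers. Your tests link growth inhibition to the kinase, but none measures immunity. Acriflavine illustrates the risk: it can halve tumor leukocytes and work without adaptive immunity, whereas deleting its target Ago2 recruits leukocytes and depends on that immunity.

Before switching, look up whether your compound has other activities that harm proliferating cells. Measure CD45+ cells per milligram, with subsets, near dosing day five and again afterward. Follow any decline into blood, spleen and dosed knockout tumors.

Also run both interventions and their controls in intact and matched Rag2-deficient rats. Divide each intervention's mean volume by its control's, and test for an intervention-by-host interaction using log volumes. An equally low ratio in both hosts means T and B cells are dispensable.

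Switch only if infiltration and immune dependence both follow the knockout. The mouse evidence is limited and mixed, so verify this in your rats.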